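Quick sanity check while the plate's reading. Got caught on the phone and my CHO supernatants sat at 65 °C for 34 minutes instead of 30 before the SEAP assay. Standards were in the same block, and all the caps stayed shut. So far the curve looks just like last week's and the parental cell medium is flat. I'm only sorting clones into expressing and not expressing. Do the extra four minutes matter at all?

No, the extra four minutes won't matter. SEAP is very stable at 65 °C, and your standards had the same treatment. With a normal curve and flat parental medium, you can call your clones as usual.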